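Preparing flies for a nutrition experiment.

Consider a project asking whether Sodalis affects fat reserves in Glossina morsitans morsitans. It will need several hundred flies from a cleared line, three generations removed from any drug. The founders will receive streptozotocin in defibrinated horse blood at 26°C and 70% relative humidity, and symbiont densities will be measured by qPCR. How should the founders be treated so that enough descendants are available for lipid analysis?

The customary choice is the strongest dose that spares Wigglesworthia, but that rule can leave no colony to analyse. Between 2.5 and 20 µg/ml, this symbiont remains at normal density while the ovaries atrophy. Each female leaves one larva at most, too few even to replace the parents.

Use 0.5 µg/ml, which maintains fecundity and produces fertile offspring lacking Sodalis. A workable routine is to medicate every meal from emergence, feed three days a week, mate females at three to four days old and keep treating as they breed. Record larvae per surviving female beside untreated controls for at least two cycles, because the first can succeed even when sterility follows.

Store pupae by cycle. Screen the emerging offspring by qPCR and microaerophilic culture, using untreated flies as positive controls, and compare Wigglesworthia and Wolbachia copies per host genome with age-matched flies. Intercross the cleared cohorts on plain blood, retesting fortnightly, and draw the flies for lipid analysis from the third drug-free generation.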